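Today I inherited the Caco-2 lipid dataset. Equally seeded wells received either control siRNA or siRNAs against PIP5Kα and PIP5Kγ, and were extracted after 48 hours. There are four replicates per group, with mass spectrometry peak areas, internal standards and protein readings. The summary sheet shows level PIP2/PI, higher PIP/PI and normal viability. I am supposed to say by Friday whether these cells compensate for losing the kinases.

Both summary columns depend on PI, so I need to know what PI did. Knocking down these two isoforms can lower it while cells remain viable. The evidence is narrow and the cause unknown, which means I must check these cultures directly.

Suppose PI and PIP2 per cell both dropped to 0.8 of control while PIP stayed put. I would get 0.8/0.8 = 1 for PIP2/PI and 1/0.8 = 1.25 for PIP/PI. That would look just like compensation. Standards only correct recovery, so they would not prevent it.

My first calculation is therefore PI over its standard alone, treated versus control within each experiment. Protein will help me judge whether the wells simply held fewer cells. If the confidence interval excludes a shift big enough to change my answer, I will keep the ratios for their precision.

Failing that, I will express every lipid against its standard and protein. This may be too noisy, and a loading control or another phospholipid may do no better. For 80% power I need about 16 × (CV/d)² replicates per group, where CV is the control coefficient of variation and d is the fractional change. A CV of 0.25 and a change of 0.20 would demand 25. With four, I would have to write "undetermined."

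The next experiment would then be a pan-PIP5K inhibitor series lasting about 30 minutes, with PI checked again, especially near the solubility limit. I would titrate in cells, since they can need a thousand times the concentration that inhibits purified enzyme, or more. A second compound would strengthen the result, though a related one could share off-target effects.

Only if PIP2 abundance proves maintained after knockdown will I blot the remaining isoforms to look for compensation.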